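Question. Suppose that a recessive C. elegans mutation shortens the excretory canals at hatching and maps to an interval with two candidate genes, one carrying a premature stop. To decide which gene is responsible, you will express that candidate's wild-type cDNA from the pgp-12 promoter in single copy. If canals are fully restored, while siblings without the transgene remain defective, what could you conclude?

Model answer. A reputedly cell-specific tool is being used at a stage when it reaches other cells. That misleads whenever the outcome is assigned to the named cell, as when division in cold-exposed brown fat is credited to macrophages but probably belongs to dendritic cells sharing their marker. Because pgp-12 is also active in other embryonic tissues, this rescue would not establish cell autonomy.

The question, though, is which gene is at fault. Whichever cells express the transgene, they supply the product of the same candidate, so broader expression cannot change the answer. I would accept the rescue in the usual way, as strong evidence that the gene with the premature stop is responsible, and would need no other driver.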